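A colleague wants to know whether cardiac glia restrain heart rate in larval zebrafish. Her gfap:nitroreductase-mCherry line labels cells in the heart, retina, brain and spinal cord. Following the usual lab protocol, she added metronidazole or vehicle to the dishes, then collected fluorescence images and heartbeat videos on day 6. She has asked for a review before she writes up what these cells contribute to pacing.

The bath also exposed central glia, so these videos cannot attribute a rate change to the heart's own cells. Repeat the experiment, injecting metronidazole or vehicle into the caudal vein during days 3 to 5 at the lowest effective dose. This can deplete cardiac cells without detectable retinal loss. Neither whole-body dilution nor the drug's ability to enter the brain rules it out, because the heart receives the bolus before it disperses. Evidence for sparing is limited, so compare background-subtracted mCherry with vehicle in heart, retina and brain before interpreting the videos.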